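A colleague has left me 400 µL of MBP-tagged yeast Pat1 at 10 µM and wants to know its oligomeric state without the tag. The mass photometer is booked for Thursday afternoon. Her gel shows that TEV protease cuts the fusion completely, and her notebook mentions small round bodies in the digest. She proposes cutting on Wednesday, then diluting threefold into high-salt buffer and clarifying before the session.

Pat1 condenses below 1 µM, and its condensates withstand salt and glycerol but dissolve in arginine. A threefold dilution leaves me above 3 µM, so clarifying could put the Pat1 in the pellet. Cutting on Wednesday makes things worse, because day-old condensates need more arginine than hour-old ones and may become unrecoverable.

I'll therefore leave the bulk tagged and screen small digests first. Within an hour of condensation, they get pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, with protein concentration held equal. After microscopy and a spin, I'll divide each supernatant's Pat1 band intensity by that of the same volume of unspun sample. The lowest dose giving nearly 1 is my choice. I need this check because the evidence for arginine comes from imaging, which doesn't establish yield.

On Thursday I'll cleave in that dose, having confirmed that TEV tolerates it, and dilute just before acquisition. Blank and calibrants get matching residual arginine. I'll compare two residual levels, since arginine could loosen a real oligomer.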